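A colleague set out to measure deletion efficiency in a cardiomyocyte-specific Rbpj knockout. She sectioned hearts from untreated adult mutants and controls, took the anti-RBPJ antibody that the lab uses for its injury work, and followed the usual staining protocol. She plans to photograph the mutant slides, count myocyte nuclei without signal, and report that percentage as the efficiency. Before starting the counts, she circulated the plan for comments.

The plan assumes that an unstained nucleus has lost RBPJ, so she should first read the clone name and examine her controls. An antibody that performs well after injury may be T6709, which appears to report Notch-activated RBPJ. Resting adult myocardium contains the protein but hardly stains with this clone. Her count could then suggest almost complete deletion even if Cre had done nothing.

If that is her antibody, she should restain with one recognizing total RBPJ, such as Cell Signaling's D10A4 rabbit monoclonal, beginning at 1:300 overnight at 4°C. Boosting the original signal is an unreliable fix. Control myocytes should show clear nuclei, and non-myocytes in the mutants should remain labeled. She should then score both genotypes and report 1 − (fraction of myocyte nuclei positive in mutants ÷ fraction positive in controls), which allows for intact nuclei that the stain misses.

This behavior has not been seen uniformly across laboratories. She can verify it by applying each antibody to consecutive control sections and to one of the lab's injured hearts.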